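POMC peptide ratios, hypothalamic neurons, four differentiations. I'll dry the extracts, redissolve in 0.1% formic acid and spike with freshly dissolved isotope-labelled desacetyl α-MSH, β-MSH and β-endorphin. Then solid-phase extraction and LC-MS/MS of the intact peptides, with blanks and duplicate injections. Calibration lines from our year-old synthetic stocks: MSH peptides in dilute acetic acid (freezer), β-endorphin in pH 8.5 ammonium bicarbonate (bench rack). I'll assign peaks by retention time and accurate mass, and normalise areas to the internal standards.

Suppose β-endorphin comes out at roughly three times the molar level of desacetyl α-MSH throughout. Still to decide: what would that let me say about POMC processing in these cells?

Your calibration assumes that each stock still contains its labelled concentration of intact peptide. That is reasonable for MSH peptides frozen in dilute acid, but doubtful for β-endorphin after a year at room temperature and pH 8.5. Human β-endorphin has two asparagines, each followed by alanine, in a flexible chain. Under those conditions I'd roughly expect deamidation over weeks to months, with methionine oxidation and microbial proteolysis possibly adding to the loss.

Deamidation adds 0.984 Da and usually shifts retention, so your peak assignment would exclude the damaged material. The calibration line would be too shallow, though it could remain perfectly linear, and every sample would read too high. The fresh internal standard corrects extraction and ionisation, but it cannot correct a wrong calibrator concentration. If a third of the stock remains intact, equal amounts will read as threefold different, and that much loss or more is quite plausible. All four differentiations would share the error.

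POMC supplies one copy of each sequence, so a real excess would require differences in processing, modification, turnover or release. Those are possible, but this measurement couldn't distinguish them from stock decay.

I wouldn't infer anything about processing from the threefold ratio, because β-endorphin is probably overestimated. Make fresh stocks of known peptide content, ideally for all three, and compare old and new β-endorphin against the same labelled spike, looking for +0.984 and +16 Da products. If the spike is unchanged, you can recalculate your existing sample ratios against the new lines and interpret whatever excess survives.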